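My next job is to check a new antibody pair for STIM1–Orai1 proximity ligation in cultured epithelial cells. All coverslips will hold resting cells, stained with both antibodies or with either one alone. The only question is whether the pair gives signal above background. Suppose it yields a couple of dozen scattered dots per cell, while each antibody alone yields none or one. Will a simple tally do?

A tally can mislead when the question is a response to store depletion, which may enlarge these dots without detectably multiplying them. Labs differ on that, so a stimulation experiment would need its own check of count, area and intensity. Here, though, I'm only comparing signal with nearly empty controls, and counting answers that.

I'll process the coverslips together, keep imaging and threshold identical, and count dots per cell. If the pair consistently exceeds both controls, I'll report that it gives signal above background.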